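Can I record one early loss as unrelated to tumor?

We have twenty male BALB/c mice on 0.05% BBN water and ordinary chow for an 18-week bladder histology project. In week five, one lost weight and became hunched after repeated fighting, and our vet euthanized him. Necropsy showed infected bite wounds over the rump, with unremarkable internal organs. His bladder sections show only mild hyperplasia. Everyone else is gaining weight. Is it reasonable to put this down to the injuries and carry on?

Yes, that is reasonable. A sick mouse with a nearly normal bladder calls for a different reading when it is a BALB/c female on this regimen. Those animals commonly develop invasive cancer in the renal pelvis or ureter, which bladder slides cannot reveal. Yours are males, which are not known to share that tendency within your time frame, and the infected wounds readily explain the decline.

Enter the loss as a humane euthanasia for fight injuries in week five, and attach the vet's findings and the bladder result. Follow your protocol's rule for early removals. Ordinarily, that means reporting week 18 incidence among the mice evaluated at that time, while stating that twenty started and why one was removed. If you analyze time to tumor-related death, censor him on the day of euthanasia.

Then check his cagemates for bites, separate the aggressor if you can identify him, and keep up the regular weighing. Your planned endpoint and bladder histology can go ahead as written.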